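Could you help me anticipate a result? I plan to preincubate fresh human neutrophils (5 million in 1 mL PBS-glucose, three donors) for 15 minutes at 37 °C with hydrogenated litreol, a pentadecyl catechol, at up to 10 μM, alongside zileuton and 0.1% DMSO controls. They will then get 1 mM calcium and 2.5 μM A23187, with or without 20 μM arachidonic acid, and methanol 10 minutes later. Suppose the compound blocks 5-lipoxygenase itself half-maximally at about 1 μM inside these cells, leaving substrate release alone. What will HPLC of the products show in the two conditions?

A23187 carries calcium into neutrophils, which activates cytosolic phospholipase A2 to release arachidonic acid and brings 5-lipoxygenase to the nuclear membrane. The enzyme converts this substrate to 5-HPETE and then LTA4, giving 5-HETE, LTB4 and two all-trans LTB4 isomers. Adding arachidonic acid bypasses the release step, so a compound that only blocks release loses most of its effect, whereas an inhibitor of the enzyme keeps working.

You should therefore see a concentration-dependent fall in 5-lipoxygenase products in both conditions. The DMSO controls will show LTB4 and its isomers at about 270 nm and 5-HETE at about 235 nm, along with omega-oxidised LTB4 if your gradient resolves it. Added arachidonic acid will generally enlarge the total, especially 5-HETE, so express each series against its own donor's vehicle control.

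With hydrogenated litreol, these peaks will shrink together. Assuming an ordinary inhibition curve, roughly 90% of the summed products will remain at 0.1 μM, half at 1 μM and a tenth at 10 μM. Zileuton should also suppress them in both conditions, with half-maximal inhibition at roughly one to a few micromolar.

Could 20 μM arachidonic acid overcome the block? Full rescue would require strong competition with substrate or a large loss of potency as lipid peroxides rise. Catechols typically act by reducing or binding the enzyme's iron, and ionophore-stimulated cells already supply plenty of substrate and peroxide. The curve may move somewhat to the right, but your top concentration is ten times the half-maximal value, so clear inhibition should remain.

The two normalised curves should look broadly alike, with midpoints in the low micromolar range and no restoration of product formation to control levels by added substrate.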